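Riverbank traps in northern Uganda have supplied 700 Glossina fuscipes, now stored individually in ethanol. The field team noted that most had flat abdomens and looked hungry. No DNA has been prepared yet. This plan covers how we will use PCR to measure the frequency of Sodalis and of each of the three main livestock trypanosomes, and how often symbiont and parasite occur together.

The usual choice would be to grind hungry-looking flies whole. However, tsetse feed about every three days, and swallowed trypanosome DNA reportedly lasts up to eight days in abdomens, against 24 hours in heads. We will therefore extract only the head plus proboscis. That extract will be tested for Sodalis, T. vivax, T. congolense and T. brucei, which heads yield far more often than dissection suggests. Because these timings are preliminary, we will compare some paired abdomens. Positivity will be reported as an infection proxy that misses midgut-only infections.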